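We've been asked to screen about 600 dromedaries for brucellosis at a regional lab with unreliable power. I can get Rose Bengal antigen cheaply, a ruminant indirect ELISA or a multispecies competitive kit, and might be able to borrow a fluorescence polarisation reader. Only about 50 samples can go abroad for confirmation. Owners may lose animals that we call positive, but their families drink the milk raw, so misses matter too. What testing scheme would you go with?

I'd use Rose Bengal plus fluorescence polarisation, which is quick and can run on battery backup. Without the reader, choose the competitive ELISA, since ruminant conjugates may bind camel antibodies poorly.

1. Run both tests on all 600, because Rose Bengal alone misses infections. Include known camel controls, as cattle cutoffs may not transfer. If known negatives react in the ELISA, the serum may be blocking nonspecifically, so look for a dilution that clears them without losing confirmed positives.
2. Send abroad roughly 25 discordant sera, 15 double positives and 10 double negatives before finalising calls.
3. If confirmation supports it, recommend removal only for double or confirmed positives.
4. Isolate discordant animals and rebleed after four to six weeks, along with negative herdmates of positives.

Ask about vaccination, which can cause positives, and mark animals permanently at sampling. Advise every family to boil milk, since negative serology cannot guarantee safety.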